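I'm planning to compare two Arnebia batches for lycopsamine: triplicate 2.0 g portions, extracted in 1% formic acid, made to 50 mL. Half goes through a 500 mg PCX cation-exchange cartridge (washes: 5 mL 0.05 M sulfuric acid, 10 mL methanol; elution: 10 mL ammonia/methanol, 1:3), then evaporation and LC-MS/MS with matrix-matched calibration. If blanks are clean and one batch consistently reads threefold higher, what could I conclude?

I first wonder whether the washes could strip lycopsamine from the cartridge. It is a tertiary amine, fully protonated in formic acid and held by the sorbent's sulfonate groups. The sulfuric acid supplies roughly 0.3 to 0.5 mmol of competing protons, comparable to the cartridge's capacity, but protons are weak displacers of an organic cation that also sticks to the polymer. Methanol weakens that hydrophobic hold and removes neutral material, including any shikonin pigments, but supplies no ions to break the ionic one. To create a threefold difference, identical washes would have to remove at least two thirds of the alkaloid from one batch while sparing the other. I find that very unlikely.

Next I ask what the reagents do to the related alkaloids. Ammonia releases lycopsamine by deprotonating it, but could also slowly cleave acetyl-lycopsamine to make more. That would need a large acetylated pool and substantial conversion, which is unlikely with prompt, gentle evaporation. None of the reagents is an effective N-oxide reductant under these conditions, so lycopsamine N-oxide, which may well be the larger pool, should survive and go uncounted.

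Finally, I consider what the peak represents. Intermedine has the same mass and fragments, so I would confirm its separation with standards, or report the two together. Matrix matching should leave differences in ion suppression far below threefold, and a spike into each batch before extraction would check both suppression and recovery.

I would conclude that the higher batch really contains about three times as much extractable free-base lycopsamine as the other, provided the peak is resolved and within the calibration range. The cleanup is suitable as planned. I would not extend that ratio to total pyrrolizidine alkaloids or toxicity without measuring the N-oxides and the other alkaloids.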